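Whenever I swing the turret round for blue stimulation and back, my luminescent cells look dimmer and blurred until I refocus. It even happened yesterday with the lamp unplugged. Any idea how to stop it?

My best bet is that turning the turret mechanically shifts your focus. Having it happen with the lamp unplugged rules out the blue light, and defocus alone makes cells look dimmer.

To find what moves, focus on a scratch or dried beads on a firmly clamped slide, then swing the turret out and back ten times.

- If the slide loses focus, the focus drive is probably slipping or the turret isn't reseating. Drift that accumulates suggests slipping, so tighten the coarse focus tension and use the focus lock if there is one. If a gentle nudge into the click stop restores the image, always return slowly from the same direction. Check that the objective is screwed fully home too.
- If the slide stays sharp, your dish is probably moving. Clamp it, seat the stage insert properly, and leave slack in any tubing or cables.
- If you're swinging an immersion objective away, you may be dragging the oil or trapping bubbles. Clean it, reapply the oil and leave that objective in place.

The surest fix is to stop moving the turret. Mount a 470 nm LED above the dish, match the irradiance at the cells, and trigger it between exposures. Until then, refocus under dim red transmitted light, which is quicker than focusing on luminescence. A turret with noticeable play needs servicing.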